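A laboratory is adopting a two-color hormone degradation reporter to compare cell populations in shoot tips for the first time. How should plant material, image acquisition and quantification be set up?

Start with a sensor expressing both colors from one transcript, a matching hormone-insensitive degron control, and nontransgenic plants for background. Build a degron-free control too, in case of silencing, and check meristem expression in the generation you will image. Choose two or three independent single-locus lines and grow them together. For Arabidopsis, plan on about ten apices per condition over three days, taken at the same time of day when stems are 2 to 5 cm tall. Remove obscuring buds, stand the tips in solid medium and keep recovery time constant, or image intact plants if wounding affects your hormone, as with jasmonate.

Use a confocal with a 25x to 40x water-dipping objective. Collect sequential channels, using 514 nm for VENUS and 405 nm for TagBFP, at 12 or 16 bits, with roughly 0.25 µm pixels and 0.5 to 1 µm steps. Avoid saturation and keep settings fixed. Include hormone and mock treatments to establish the response range and confirm that the control does not respond.

Segment nuclei in 3D on the reference channel alone, so that cells with little sensor are retained. Subtract background, calculate log ratios and compare anatomically defined regions within one cell layer, treating each plant as one replicate. Judge each regional difference against the same difference in the control, whose ratio may be uneven. For example, pRPS5a-driven VENUS-2A-TagBFP reads low at the Arabidopsis inflorescence meristem center even without a degron, mimicking stem-cell signaling.

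Always inspect the separate channels too. Depth dims blue more than yellow, and slowly dividing cells can accumulate stable reference protein, so both can imitate hormone patterns. Confirm small regional differences with a hormone-independent unstable control or an independent reporter.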